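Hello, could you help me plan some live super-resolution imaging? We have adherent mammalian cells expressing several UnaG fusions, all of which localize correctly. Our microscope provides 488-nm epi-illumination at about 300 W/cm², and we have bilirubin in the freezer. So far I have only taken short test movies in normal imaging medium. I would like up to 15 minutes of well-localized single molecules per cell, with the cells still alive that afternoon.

Both goals call for enzymatic oxygen removal combined with bilirubin. Normal medium appears gentler, yet under this laser it shortens each emission burst about fivefold and lets light damage stop intracellular traffic. Scavenging preserves the blinking, even though the dark state comes from photo-oxidation.

Start from high-glucose DMEM lacking phenol red, with 2% w/v glucose and 75 mM HEPES, pH 8, to resist acidification. Immediately before acquisition, mix in 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. Fill the chamber generously. You need no ultraviolet activation.

Set spot density through bilirubin. Per second, k_on ≈ 0.12 × concentration in µM and k_off ≈ 0.02 × intensity in W/cm². The lit fraction, k_on/(k_on + k_off), is about 0.6% at 0.3 µM with your laser.

Confirm the photon gain against a scavenger-free dish, and restore growth medium when finished. Survival of three hours or more is a reasonable expectation, but it is established only for Cos7. Compare exposed and unexposed cells for motion, shape and viability, and be wary of using this buffer for oxygen-dependent biology.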